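Temperature steps become so habitual that we forget they are treatments, and that the most sensitive parts of a specimen may not withstand them.

Consider spores of the heat-loving bacterium Geobacillus. Heating normally primes them to germinate in sugar solution. If they have first been cleaned with ethanol, however, that heating almost abolishes germination, possibly because ethanol sensitises their proteins or inner membrane. The spores are all still there, yet the strain seems unable to respond.

The general point is that a negative result can be manufactured during preparation.

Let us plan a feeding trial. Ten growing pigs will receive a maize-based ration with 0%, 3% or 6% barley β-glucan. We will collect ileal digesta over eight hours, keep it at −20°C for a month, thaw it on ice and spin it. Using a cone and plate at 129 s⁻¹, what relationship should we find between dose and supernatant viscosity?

Look for the step that nobody thinks of as a treatment. It is the month of storage, for cold can upset a working structure just as heat can. Where the spores remained but failed to germinate, the β-glucan remains but fails to thicken. The mechanism is different, probably aggregation that gentle thawing cannot reverse. We could get a flat line close to the viscosity of water, and wrongly announce that dose makes no difference.

Freezing can hide essentially the full effect, and the remedy is something the spores could never have told you: heat the sample. Divide each supernatant, seal one half and give it 10 minutes at 80°C. Mix, cool, and read both halves at the same temperature. Do this for the zero-dose controls too, because heating alone about doubles their viscosity. Then plot both curves, judging each heated dose against the heated control.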